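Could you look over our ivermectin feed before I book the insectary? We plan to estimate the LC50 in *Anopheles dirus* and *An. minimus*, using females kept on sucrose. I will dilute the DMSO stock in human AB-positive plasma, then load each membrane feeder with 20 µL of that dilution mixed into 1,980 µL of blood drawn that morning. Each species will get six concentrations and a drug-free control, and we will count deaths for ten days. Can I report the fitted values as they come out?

Yes. You would have a problem if plasma were the meal itself. Near the LC50, ivermectin in human plasma kills fewer *An. dirus* and more *An. minimus* than the same concentration in whole blood, even though the controls look normal. Your plasma only carries the drug into a meal that is 99% fresh whole blood, which is a sound way to spike it. Make each working dilution at 100 times its target, run the feeds as planned, and report each species' LC50 against the final meal concentration, without adjustment.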